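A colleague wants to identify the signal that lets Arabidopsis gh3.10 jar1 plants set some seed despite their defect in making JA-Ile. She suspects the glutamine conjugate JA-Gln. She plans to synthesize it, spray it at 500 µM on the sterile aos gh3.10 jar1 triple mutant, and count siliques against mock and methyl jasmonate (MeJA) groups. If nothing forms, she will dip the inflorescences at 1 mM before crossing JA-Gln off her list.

Spraying, escalating and then discarding assumes that an active conjugate would eventually work, and here that assumption fails. Homemade JA-Ile, the known active hormone, does not rescue this triple mutant at 1 mM by either spray or dip. Sprayed on the aos single mutant, it also gives essentially no siliques, despite being found with its metabolites in whole flowers. MeJA rescues aos reliably and the triple mutant only weakly, and in neither case does it show that a conjugate can work.

The essential revision is a JA-Ile group from the outset, in the same genotype and matched to JA-Gln in route, vehicle, dose and schedule. The MeJA plants need separate housing because of the vapor.

If JA-Ile fails, she could try placing JA-Ile of confirmed potency inside buds on a few plants. That is only a starting point, and she would have to see siliques before relying on it. Without reproducible JA-Ile rescue, a negative for JA-Gln is inconclusive, and JA-Gln stays on her list.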